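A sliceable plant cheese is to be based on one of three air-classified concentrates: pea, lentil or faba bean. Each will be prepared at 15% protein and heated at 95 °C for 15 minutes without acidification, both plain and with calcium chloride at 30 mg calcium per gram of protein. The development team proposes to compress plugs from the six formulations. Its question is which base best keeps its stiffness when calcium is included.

The absence of acid matters in this design. When any of these three concentrates is heat-set unacidified, calcium chloride decreases hardness but produces no clear shift in the storage modulus, G′. A table of compression results would thus appear to show lost stiffness, and a base could be rejected for the wrong reason.

The comparison needs both measurements. For each pulse, cook replicate plain and calcium portions drawn from the same batch. Obtain G′ at strains within the linear range, using a common frequency such as 1 rad/s, and obtain hardness from identically sized plugs. Express each as a ratio of the calcium gel to its own plain control. A hardness ratio below one, with a G′ ratio near or above one, indicates a softer gel under compression with its small-strain stiffness retained.

Also inspect and photograph a sliced face, since voids concentrate stress when a gel is strongly deformed.

Judge retention of stiffness by the G′ ratios. Where those are indistinguishable, choose among the bases on hardness and the appearance of the slice.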